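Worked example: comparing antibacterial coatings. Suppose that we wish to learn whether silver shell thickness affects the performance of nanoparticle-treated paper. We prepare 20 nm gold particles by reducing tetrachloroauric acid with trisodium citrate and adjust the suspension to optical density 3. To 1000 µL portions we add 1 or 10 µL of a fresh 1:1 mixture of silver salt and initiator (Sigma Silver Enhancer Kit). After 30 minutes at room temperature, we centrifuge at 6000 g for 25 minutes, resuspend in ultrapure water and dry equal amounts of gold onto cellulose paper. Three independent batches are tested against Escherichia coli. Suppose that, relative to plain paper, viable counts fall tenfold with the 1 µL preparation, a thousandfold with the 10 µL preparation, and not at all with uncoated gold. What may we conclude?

The comparison depends first on what the enhancer does to the particles. Depositing silver could join neighbouring cores, giving fused clusters instead of individually coated spheres. At optical density 3, however, there are roughly 2 × 10¹² particles per millilitre, separated by about 800 nm, so shell growth alone cannot bridge them. They would first have to aggregate, and an enhancer diluted a hundredfold or a thousandfold probably adds only a few millimolar salt at most, generally too little to collapse citrate-stabilised gold. Extensive fusion is unlikely and would usually reveal itself as a grey-blue suspension or a pellet that will not redisperse.

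Residual silver salt or initiator could also kill bacteria, and the 10 µL preparation starts with ten times more. The abundant gold surface catalyses silver reduction, however, and removing the supernatant should discard roughly 95% or more of whatever remains dissolved. Carryover is therefore unlikely to dominate over the deposited silver, which is retained and can keep releasing ions.

The remaining question is what thickness means in this design. With equal numbers of identical cores, a thicker coating necessarily contains more silver. That is part of the change being tested and does not undermine the practical comparison, although it prevents a claim that thickness matters at a fixed silver mass. Nor does ten times the reagent establish ten times the thickness, and the lighter coating may be incomplete.

The results support the conclusion that silver coating makes the particles antibacterial on paper and that, at equal gold loading, the heavier coating performs better against E. coli, giving a three-log rather than a one-log reduction, or a hundredfold fewer survivors. Greater availability of silver ions is the likeliest explanation. Assigning actual thicknesses would require particle characterisation, while claiming a geometric effect independent of dose would require papers matched for total silver.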